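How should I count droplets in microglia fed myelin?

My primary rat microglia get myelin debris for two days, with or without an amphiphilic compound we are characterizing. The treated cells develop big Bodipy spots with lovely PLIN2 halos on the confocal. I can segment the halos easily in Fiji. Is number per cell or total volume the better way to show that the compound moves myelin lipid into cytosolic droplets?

Spots like these form when ingested lipid is either repackaged into droplets or retained in endolysosomes, and halos may not distinguish the two. In macrophages fed cholesteryl hemisuccinate-enriched LDL, PLIN2 can surround lipid that otherwise appears endolysosomal. Findings vary across labs, so check whether your microglia do likewise.

Co-stain for LAMP-2 and run line scans through the haloed spots in single slices, setting your cutoff so that known droplets score negative. Flanking LAMP-2 peaks mean an endolysosome despite the halo. Then report the share of each cell's Bodipy volume with PLIN2 and no LAMP-2 ring, tallying double-positive and ambiguous spots separately.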